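Dear student,

Activity missing from enzyme-coated zeolite particles can turn up in the liquid used to challenge them. The peptide holding the enzyme binds reversibly, and mild crosslinking probably makes too few permanent connections. Someone assaying only the particles might think that the enzyme had died.

Surface chemists face something similar when they deposit ionic liquid on a thin carbon film. Enough liquid can peel the film back, so they end up studying droplets on the support beneath. In both cases, material assumed to be in place has left. Now to your plan.

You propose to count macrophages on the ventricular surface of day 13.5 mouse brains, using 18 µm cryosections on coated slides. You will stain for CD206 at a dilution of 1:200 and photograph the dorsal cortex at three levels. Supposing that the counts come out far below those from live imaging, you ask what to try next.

Your targets lie unprotected through a long series of liquids. Anything weakly stuck can depart along the way, and its absence then resembles a failure of detection. Read macrophage for enzyme or carbon, and ventricular wall for their supports. You could spend weeks adjusting the antibody, or decide that the cells are scarce, when they have simply come off.

Cryosections do lose these cells and deposit some on the slide. Bare floating slices also lose them, patchily, so go straight to covered ones. Embed the brain with its ventricles intact, cut at 500 µm on a vibratome, and gently drop agarose onto each slice before staining. Let it set under a coverslip, remove that, and apply antibodies through the gel. Count away from the cut faces, where density and position should be close to those in the living embryo.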